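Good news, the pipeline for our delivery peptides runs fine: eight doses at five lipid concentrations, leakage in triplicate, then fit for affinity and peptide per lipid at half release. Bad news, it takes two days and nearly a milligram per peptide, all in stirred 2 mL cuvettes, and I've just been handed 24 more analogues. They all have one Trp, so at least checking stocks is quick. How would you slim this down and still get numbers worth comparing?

I'd move to 100 µL in black nonbinding plates and run eight doses at three lipid concentrations in duplicate. That's 48 wells and roughly 30 to 50 µg per peptide, including dead volume.

- Keep your lowest, middle and highest lipid concentrations, since the spread determines both parameters, and fit the curves globally.
- Add vesicles to peptide, shake and read at a fixed time, with buffer and Triton controls at each lipid concentration.
- Validate against two peptides with cuvette data, then include one daily as a reference. A higher intercept suggests losses to plastic.

If ranking is enough, screen at one lipid concentration and fully characterise the best five. Label both parameters as apparent, since leakage involves more than binding and even good fits may overstate affinity. Where affinity matters, record Trp spectra with dye-free vesicles at your leakage concentrations and fit free and bound bands. The free band's amplitude against a buffer standard gives free peptide, and the rest is bound.

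First, refit your old data using only the reduced design to see how much precision you'd lose.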